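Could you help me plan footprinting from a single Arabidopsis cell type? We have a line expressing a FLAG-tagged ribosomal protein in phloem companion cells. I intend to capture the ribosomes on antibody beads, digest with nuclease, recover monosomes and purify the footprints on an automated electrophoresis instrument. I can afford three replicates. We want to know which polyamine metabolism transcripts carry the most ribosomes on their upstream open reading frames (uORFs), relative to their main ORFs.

Arabidopsis cytosolic ribosomes leave two sizes of footprint: the familiar long class and a short one of about 21–25 nt, which appears even with cycloheximide in the lysate. An instrument collecting the traditional 27–36 nt excludes the short class just as a razor blade would.

That loss need not cancel in your ratio. Short footprints can be enriched within about 25 codons of the start, and in certain libraries they outnumber long ones at stops and in leaders. Excluding them probably undercounts short uORFs relative to main ORFs, possibly by only a little. They tend to be the lesser class overall, but laboratories' results are mixed, so find out what your pull-downs contain.

1. Set the instrument to recover about 20–38 nt from the monosome RNA. This is the choice you cannot revisit later. Confirm recovery with RNA size markers, and make sure subsequent cleanups retain the shorter inserts. This range captures both classes, although better occupancy estimates remain to be demonstrated.

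2. Map the 5′ and 3′ ends of reads around stop codons, and use them to define your classes. The two peak lengths should give periodic signals that line up at the 5′ end and lie some 7–12 nt apart at the 3′ end.

3. For display alone, scale each class to its own total. Look for a relative rise in short reads around starts and stops. They don't have to dominate, so don't reject a library for having few.

4. Assign a short leader read to a uORF only when it lies within that ORF and matches its frame. Use an identical frame requirement for long reads and main ORFs, and keep initiation and termination codons in the counts.

5. In all three replicates, calculate raw uORF reads divided by raw main-ORF reads using every footprint size. Then mimic the traditional setting by recalculating with 27–36 nt reads.

Should the replicates agree on a shift that changes which polyamine transcripts stand out, retain the broad setting and report the short, long and pooled ratios. Should the answer stay the same, report a single ratio per uORF and specify the collection range.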